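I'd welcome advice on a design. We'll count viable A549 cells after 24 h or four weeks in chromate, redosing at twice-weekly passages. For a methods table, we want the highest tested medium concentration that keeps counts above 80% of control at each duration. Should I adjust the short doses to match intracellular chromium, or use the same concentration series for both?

Setting brief treatment beside prolonged treatment raises the question of whether the challenge stays equally strong, since sustained effects often fall below initial ones. With chromate, passaged A549 cells can end up containing about a third of what they hold after a day, and the reason isn't known. That misleads anyone who takes equal medium concentrations to mean equal internal doses.

Your table makes no such claim. It reports what can be put in the medium for a given time. Internal chromium may well decline, but any consequence for growth is already included in your counts, and knowing the burden wouldn't change which concentration passes.

Use the same series for both durations. Compare each with untreated cultures of the same age, and report the highest concentration that clears 80%, along with the feeding schedule.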